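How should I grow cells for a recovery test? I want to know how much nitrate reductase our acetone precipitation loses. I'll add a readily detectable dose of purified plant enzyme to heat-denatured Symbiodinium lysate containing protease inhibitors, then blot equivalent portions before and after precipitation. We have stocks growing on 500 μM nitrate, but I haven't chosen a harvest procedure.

Proteolysis comes to mind first, but denaturation and inhibitors deal with that. Steadily fed cells can also be a poor source of an enzyme, perhaps because they need so little, and yours may show no nitrate reductase band unless starved and resupplied.

For that to spoil a test, though, the cells must be responsible for providing the signal. Yours comes from a tube, at a dose you choose, and the algae only provide the surrounding extract.

Simply pellet your ordinary nitrate-grown stocks. Pool the lysate, add the enzyme, and divide the band intensity after precipitation by that before, keeping both within the blot's linear range.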